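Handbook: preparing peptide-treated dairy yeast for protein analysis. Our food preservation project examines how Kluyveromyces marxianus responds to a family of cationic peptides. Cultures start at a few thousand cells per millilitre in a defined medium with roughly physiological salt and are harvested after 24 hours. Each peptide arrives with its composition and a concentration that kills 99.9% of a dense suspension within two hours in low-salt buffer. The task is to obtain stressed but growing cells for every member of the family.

Give every peptide its own dose. Multiplying all the buffer values by ten can stop some cultures completely. A salt-sensitive peptide may need tens of times its buffer killing concentration to inhibit growth, while a tolerant relative may need no increase.

1. Judge salt tolerance first, because buffer potency does not reveal it. Greater hydrophobicity and several aromatic residues are clues. Retained killing in phosphate-buffered saline is better evidence, supported by helicity that rises with salt in circular dichroism.

2. Measure the IC90, the concentration that lowers metabolic activity by 90%, by XTT reduction over twofold dilutions from about 0.4 to 100 μM. Match the final medium, cell density and duration. This step matters most, because fewer cells, longer exposure and an easier endpoint can cancel a modest salt penalty and reverse the ranking.

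3. Start at one quarter to one half of each IC90, and adjust from the curve to leave enough biomass. Do not reject a dose for lying below the buffer killing concentration, since that is plausible for a tolerant peptide.

4. If no pilot is possible, try one quarter to one half of the buffer killing concentration for a likely tolerant peptide, and 8 to 15 times it for a sensitive one. The two ranges are far apart because the salt penalties can be. Both are guesses for dilute cultures.

5. Run a dilution plate beside the main cultures, so that a wrong dose shows before you commit samples. Confirm that treated cells grew substantially, but less than controls, and that most exclude a membrane-impermeant dye.

6. Measure again for dense cultures or biofilms, which can need much more peptide. Plasma can abolish killing altogether.

The evidence comes from very few peptides against Candida albicans, and the link to structure is only a correlation. Rely on your own plate for this yeast.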